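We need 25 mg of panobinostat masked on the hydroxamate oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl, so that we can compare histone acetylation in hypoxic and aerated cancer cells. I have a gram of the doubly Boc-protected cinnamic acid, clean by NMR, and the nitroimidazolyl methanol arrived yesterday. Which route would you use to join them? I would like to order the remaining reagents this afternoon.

Most chemists would prepare the O-substituted hydroxylamine and couple it, but this one is unstable, and chilling may not help. Reverse the order. Convert your protected acid to the hydroxamic acid using carbonyldiimidazole and hydroxylamine hydrochloride, and convert your alcohol to the chloride, a potent alkylator. Treat the hydroxamic acid with sodium hydride in dry DMF (−5 °C, 20 minutes), then the chloride (room temperature, 18 hours), piloting with 1.0–1.1 equivalents each. Expect around 70–85% O-alkyl product before deprotection. Thermal runaway is possible, so keep the scale small and never apply heat.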